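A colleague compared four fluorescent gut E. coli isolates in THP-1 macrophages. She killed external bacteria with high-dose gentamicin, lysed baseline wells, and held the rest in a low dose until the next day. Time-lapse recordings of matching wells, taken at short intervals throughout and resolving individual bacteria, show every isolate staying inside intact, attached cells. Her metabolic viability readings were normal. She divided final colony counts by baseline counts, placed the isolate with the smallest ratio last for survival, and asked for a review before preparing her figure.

Her analysis is appropriate.

The question to ask of this design is whether bacteria could have disappeared from the lysate by leaving the cells. An isolate that often exits alive is killed by the surrounding gentamicin and looks easily cleared. Normal metabolic readings would not exclude that, because a few dying macrophages can eject bacteria without shifting the average. Where exit is unknown, one measures it by plating supernatant and lysate after about two hours without antibiotic, using a shorter interval if timed counts or microscopy reveal extracellular division.

Her recordings already answer the question. They cover all four isolates for the whole incubation, and the bacteria stay inside. They also show that infected cells remain attached. She has no reason to repeat the experiment with an antibiotic-free interval.

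She should finish the figure as follows.

1. Convert colonies to colony-forming units per well, allowing for dilution, plated volume and total lysate volume.
2. Average the technical replicates within each experiment to obtain the baseline count, L0, and the final count, L, for each isolate.
3. Calculate L/L0 using that isolate's own baseline. This is the most important step, because an isolate that is taken up poorly will give a small final count even if it survives well.
4. Plot the ratio from each independent experiment on a logarithmic axis, and mark samples without colonies as below the detection limit.
5. Compare the log ratios, treating independent infections as the replicates. Leave isolates tied where the data cannot separate them.
6. State the gentamicin doses and harvest times in the legend, and mention the recordings.

The ratio describes the balance of intracellular growth and death, so she should label it net intracellular survival. Provided the difference holds across independent infections, her last-ranked isolate can be called the poorest survivor in these cells over this period.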